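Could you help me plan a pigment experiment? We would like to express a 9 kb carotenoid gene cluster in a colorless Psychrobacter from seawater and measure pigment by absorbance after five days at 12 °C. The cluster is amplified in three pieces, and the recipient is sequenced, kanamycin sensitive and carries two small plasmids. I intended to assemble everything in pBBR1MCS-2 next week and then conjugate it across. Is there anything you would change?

Hold the assembly until you know which backbone your isolate maintains. In some Psychrobacter strains pBBR1MCS-2 appears unable to replicate, so even a perfect construct and efficient transfer could leave you without colonies.

Unless you have a proven vector for this isolate, use a mobilizable shuttle with a native Psychrobacter replicon. You can make one by placing a native replication gene, with its promoter and origin, at a nonessential site in pBBR1MCS-2. Choose a module unrelated to your two resident plasmids to reduce the risk of incompatibility. For 9 kb, a large plasmid's replicon is reasonable, although its superiority is unproven.

Conjugate the shuttle empty, with the original vector in a parallel mating. That comparison matters because other groups' experience is mixed, and at least one strain can be complemented with the original. Count transconjugants per recipient. If only the shuttle gives colonies, replication is the likely obstacle. If neither does, confirm donor transfer into a permissive host, then review selection, restriction and replicon choice.

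Finally, reisolate intact plasmid and measure what fraction of colonies retain resistance after five antibiotic-free days. Assemble the cluster in the vector that holds up.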